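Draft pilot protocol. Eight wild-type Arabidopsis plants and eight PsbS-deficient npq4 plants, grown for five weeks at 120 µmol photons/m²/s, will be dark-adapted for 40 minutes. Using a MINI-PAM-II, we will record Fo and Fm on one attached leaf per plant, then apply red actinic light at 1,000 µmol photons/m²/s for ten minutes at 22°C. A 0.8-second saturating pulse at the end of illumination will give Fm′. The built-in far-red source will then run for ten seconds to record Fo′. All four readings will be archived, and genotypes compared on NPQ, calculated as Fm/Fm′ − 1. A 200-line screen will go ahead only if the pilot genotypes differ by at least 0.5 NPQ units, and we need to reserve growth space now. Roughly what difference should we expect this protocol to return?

The size of the gap depends mostly on how much PsbS-dependent quenching develops in ten minutes. Your actinic light is about eight times the growth irradiance, enough to acidify the thylakoid lumen strongly, and this quenching builds within a few minutes. Typical values under such conditions are about 1.8 to 2.4 for wild type and 0.5 to 0.9 for npq4, which retains the slower components, including photoinhibition. A much longer exposure could let the mutant narrow the gap, but ten minutes gives it little time to do so.

Chloroplast avoidance movement could distort the comparison, because it lowers fluorescence and gets counted as quenching. However, that response is driven by blue light through the phototropins, and your actinic light is red, so it should contribute essentially nothing.

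The far-red step deserves a look, since quenching starts to relax during those ten seconds and Fo′ can be biased. But Fm′ has already been recorded by then, and Fo′ does not appear in Fm/Fm′ − 1. As for the readings that do appear, 40 minutes of darkness is ample to give a relaxed Fm in unstressed plants grown at 120 µmol photons/m²/s. A 0.8-second saturating pulse is standard, and any slight underestimate of Fm′ would be small beside the genotype effect.

That leaves scatter between plants. Assuming a standard deviation of 0.3 within each genotype, eight plants per group give a standard error of 0.15 on the difference. Even pairing the low end of the wild-type range with the high end of the mutant range leaves a gap of 0.9, more than two standard errors above your threshold.

Expect wild type to exceed npq4 by about 1.4 NPQ units, with roughly 1.0 to 1.8 plausible. The exact figure will depend on your plants, but I am very confident it will clear 0.5. Run the pilot as written and reserve the growth space.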